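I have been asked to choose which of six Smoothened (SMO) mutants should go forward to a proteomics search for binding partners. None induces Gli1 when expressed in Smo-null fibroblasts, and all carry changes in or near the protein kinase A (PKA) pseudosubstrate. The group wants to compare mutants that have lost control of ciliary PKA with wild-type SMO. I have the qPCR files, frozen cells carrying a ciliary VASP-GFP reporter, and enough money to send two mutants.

I should measure reporter suppression for every candidate before choosing, and keep that result separate from Gli1. The qPCR cannot make this choice for me. W622A/R632A/R633A (WRR) fails to activate transcription yet still lowers ciliary phospho-VASP, so I could spend the budget on mutants that lack the very defect we want to examine.

First, I will grow the candidates beside null, wild-type and A635S cells. A635S is designed to make the pseudosubstrate a substrate that PKA phosphorylates and releases. It is my reference for weakened suppression, though it may fall short of the null signal. I will check that ciliary SMO levels match, since overexpression could hide a modest defect.

Second, I will give 100 nM of the agonist SAG for 24 hours, collect sister wells for Gli1 mRNA, and treat the imaging wells with 100 nM forskolin for 15 minutes. I will adjust forskolin to an intermediate response and verify that the PKA inhibitor H89 blocks it.

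Third, I will stain for phospho-VASP, segment cilia on GFP in sum projections, and dilate each mask by about ten pixels to define a surrounding ring. The score is (ciliary phospho-VASP mean − ring mean) divided by (ciliary GFP mean − ring mean). Comparisons will use biological replicate means.

Fourth, any candidate that still suppresses gets pertussis toxin at 100 ng/mL for 16 hours to test dependence on Gαi/o. Loss of suppression by the ciliary receptor SSTR3 will show that the treatment worked.

Finally, I will report both readouts and nominate only mutants with measurably weaker suppression. The others cannot be assumed to bind PKA normally. A SAG titration might uncover a partial defect, although that is untested for WRR.

The evidence comes from tagged, inducible SMO in fibroblasts, and other labs' findings vary. I will include WRR to check the pattern here before we commit the money.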